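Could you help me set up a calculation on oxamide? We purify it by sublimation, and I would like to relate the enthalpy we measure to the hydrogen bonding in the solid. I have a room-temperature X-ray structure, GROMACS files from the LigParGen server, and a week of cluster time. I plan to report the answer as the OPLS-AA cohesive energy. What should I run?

Most people would minimize the cell, check its dimensions, and compare the energy with the sublimation enthalpy. A model can pass both checks without sustaining a crystal. LigParGen urea does so, yet turns into a dense amorphous solid at room temperature, apparently because its charges are too strong. That may not happen to oxamide, so test it.

Your server charges were calculated for this molecule, which effectively makes a different force field from tabulated OPLS-AA. List both sets, looking for a much larger contrast between hydrogen-bonding atoms. Then simulate both models for 10 ns or longer at room temperature and 1 bar, using about five cells along each direction and letting each axis scale separately.

Watching the trajectories matters most. Retained packing passes, an ordered but reshaped lattice is distorted, and immobile disorder is amorphous. Repeat warmer, and from another polymorph if available, to expose trapping.

Once order is confirmed, subtract an isolated molecule's mean potential energy from the crystal's mean per molecule. Compare the magnitude with your enthalpy, and state where the charges came from.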